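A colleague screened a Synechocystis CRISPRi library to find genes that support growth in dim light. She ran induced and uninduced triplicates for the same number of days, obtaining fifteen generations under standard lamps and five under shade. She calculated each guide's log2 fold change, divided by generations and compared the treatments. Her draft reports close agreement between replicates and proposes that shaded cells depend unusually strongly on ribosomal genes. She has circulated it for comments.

As written, the draft risks labeling genes needed everywhere as shade-specific. A guide that levels off at −5 under both treatments scores −1 per generation in shade and −0.33 under standard lamps. That threefold gap comes entirely from the divisor. Count floors, escapers and shifting pool composition could all distort depletion, while delayed knockdown pushes the opposite way. Replicates share these biases, so their agreement settles nothing.

I recommend the following reanalysis.

1. Graph the fifteen-generation fold changes against the five-generation ones and add a smooth curve. Keep linear scaling only if it is straight with slope three.
2. Otherwise, express the data as counts per million. For each light level, define b as the guide's mean uninduced abundance, discarding thinly covered guides.
3. Turn each induced abundance x into strain doublings, n = m + log2((x + 0.5)/b), using that culture's generations for m.
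4. Assemble N with guides as rows and all six induced cultures as columns. Calculate n* with limma's normalizeBetweenArrays(N, method="cyclicloess"). This is the decisive step, since it judges each guide against others that are similarly depleted.
5. Recover induced counts from b × 2^(n* − m), scale each sample to its original total and round. Uninduced counts stay as sequenced.
6. Redraw the graph, since LOESS may also have removed the overall scale difference. For a slope near three, define exposure as generations of induction, zero for uninduced cultures. For a slope near one, use a binary induction term.
7. Fit ~ condition * exposure in DESeq2 and test the interaction, for example with lfcThreshold=1 and adjusted P below 0.05. That threshold applies per unit of exposure, so check that it suits the coding.

Interactions should now center on zero at every depletion level, with few ribosomal hits. Guides at the floor under both treatments remain unreadable. The procedure has not been benchmarked and would also remove a real library-wide response to shade, so she should measure growth rates of key mutants. Next time, harvesting at equal generations would be better.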